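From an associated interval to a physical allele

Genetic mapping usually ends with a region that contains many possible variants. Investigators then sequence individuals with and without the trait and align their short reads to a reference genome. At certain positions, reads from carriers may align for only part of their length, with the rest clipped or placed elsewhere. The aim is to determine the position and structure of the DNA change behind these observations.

The intuitive interpretation takes each cluster as a breakpoint and joins linked clusters into a rearrangement. It can fail when carriers possess sequence absent from the reference. Lacking a correct destination, their reads may align to a short repeat at an intact locus. The match always ends at the same base, and noncarriers contribute no such reads. Consequently, neither precision nor perfect association proves location.

The analysis begins with an inventory of clusters throughout the interval, including mate and supplementary positions. Aligned and clipped segments are both searched against the genome. Shared repeats, brief alignments and segments without a match are warning signs.

Location is established by sequencing across every candidate site. Each is amplified by long-range PCR from contrasting genotypes and read with long reads. Primers belong in cleanly aligned flanks, and conditions must accommodate products much longer than predicted. Homozygotes are preferred because PCR favours shorter alleles. A site at which carriers match the reference is probably intact.

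The explanation is then tested by remapping. A consensus of the recovered allele is corrected with short reads and inserted at the position specified by its flanks, and its junctions are adjusted until carrier reads cross unclipped. The entire cohort is realigned and every original site inspected. A complete explanation removes all the clusters, however distant, while noncarriers now display a deletion. Persistent clusters suggest misassembly or an additional variant.

Depth and junction reads on the amended reference provide genotypes and may reveal alleles of intermediate length. Fitting genotype as a covariate tests whether it absorbs the association, although causality requires functional experiments. Related species should be compared before the event is named, because an apparent insertion may be ancestral sequence deleted in the reference.

An unverified site is reported only as a location of trait-associated clipped reads. The artefact is known to occur, but the evidence is too limited to give its frequency, and many clusters are true breakpoints. The concern largely disappears when long reads anchored in unique flanks already span the variant.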